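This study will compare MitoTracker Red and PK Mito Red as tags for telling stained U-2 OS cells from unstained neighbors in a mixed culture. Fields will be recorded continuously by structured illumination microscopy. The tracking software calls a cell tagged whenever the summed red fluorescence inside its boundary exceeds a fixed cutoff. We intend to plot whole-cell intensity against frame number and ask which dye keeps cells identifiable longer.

Each reading is the sum of light from dye in mitochondria and dye anywhere else in the cell. In U-2 OS cells under continuous structured illumination, MitoTracker Red loaded at 0.5 μM appears in the endoplasmic reticulum within tens of frames, and PK Mito Red does so later. That makes the sum misleading when the question is how much mitochondrial signal survives.

Our tracker, however, uses the sum itself. Fluorescence from any organelle helps a cell clear the cutoff, however the dye got there. Whole-cell intensity is therefore the correct endpoint.

We will outline each cell in every frame, subtract background measured in a cell-free area, and total the remaining signal. Acquisition settings will match between dyes. Curves will stay unscaled, because the cutoff is an absolute brightness, and any early brightening will remain in the data. For each cell we will report the first frame below the cutoff and the intensity at the end. We will adopt the dye that keeps cells above the cutoff longer.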